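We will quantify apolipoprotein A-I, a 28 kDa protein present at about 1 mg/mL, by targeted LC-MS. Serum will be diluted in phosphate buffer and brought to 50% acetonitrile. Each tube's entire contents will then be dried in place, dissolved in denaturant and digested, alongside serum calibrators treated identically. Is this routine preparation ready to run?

Review. Most readers will ask whether albumin swamps the signal, but a target this plentiful is readily measured in undepleted serum.

The combination of buffer and solvent is more interesting, because it resembles a cleanup in which target leaves with the waste. When acetonitrile is used to deplete serum, salt drives small proteins into the pellet at lower solvent percentages, and the supernatant underreports them. That method accordingly calls for plain water and 60% acetonitrile.

Such a loss requires a discarded fraction, and this proposal has none. Everything is dried and digested in the same tube, so the target reaches the enzyme whether or not it precipitates along the way. Keep the buffer and the 50% step, and run it as written.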